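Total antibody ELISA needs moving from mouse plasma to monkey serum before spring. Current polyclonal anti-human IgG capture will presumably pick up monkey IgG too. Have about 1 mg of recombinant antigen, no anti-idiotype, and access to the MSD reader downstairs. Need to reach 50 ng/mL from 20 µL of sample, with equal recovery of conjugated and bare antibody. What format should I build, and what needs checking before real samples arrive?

I'd build a generic MSD sandwich with monkey-adsorbed anti-human IgG on both sides, biotinylated for capture and SULFO-TAG labeled for detection. I'll start with streptavidin plates, each reagent around 0.5 to 1 µg/mL, and serum at 1:20. That makes my limit 2.5 ng/mL in the well and leaves sample for repeats.

Before samples arrive, I need to check that:

- Ten individual sera give low blanks and recover 50 ng/mL within 25%.
- Bare antibody and ADC, including high-DAR material, agree within 20%.
- Accuracy and precision are within 20%, and peak concentrations dilute linearly without a hook.
- Recovery survives storage, freeze-thaw and soluble target.

If background or conjugation bias persists, I'll try a human-specific anti-Fc monoclonal, then biotinylated antigen capture. My milligram is ample, but that format can miss target-bound antibody.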